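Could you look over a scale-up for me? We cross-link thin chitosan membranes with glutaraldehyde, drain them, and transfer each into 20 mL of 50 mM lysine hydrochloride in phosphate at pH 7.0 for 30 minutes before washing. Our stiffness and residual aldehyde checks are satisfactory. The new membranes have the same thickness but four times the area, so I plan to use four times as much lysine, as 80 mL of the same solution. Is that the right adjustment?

Yes, go ahead with 80 mL. Extra lysine hydrochloride can be counterproductive when you raise its concentration, because the chloride concentration rises with it and salt appears to slow the reaction with glutaraldehyde. Had you proposed 200 mM in the original 20 mL, I would have asked for time courses at several concentrations and a control with matching salt.

You are increasing the volume in proportion to the membrane, however. The lysine concentration, ionic strength and ratio of amine to carried-over aldehyde all stay where they were. The unchanged thickness also keeps the diffusion distance the same, so there is no new optimum to search for.

Make the bath from your existing recipe and confirm that it is at pH 7.0. Choose a dish in which the membrane lies unfolded and fully submerged, and rock it so that liquid reaches both faces. Keep the usual temperature and the 30 minutes, then wash with four times your former wash volume. Finish with your routine stiffness and aldehyde checks.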